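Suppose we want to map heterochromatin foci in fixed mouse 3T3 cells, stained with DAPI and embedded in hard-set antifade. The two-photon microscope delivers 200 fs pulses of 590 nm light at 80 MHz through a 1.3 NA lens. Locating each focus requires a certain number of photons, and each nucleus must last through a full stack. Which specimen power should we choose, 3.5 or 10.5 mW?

Multiply power by r. The bleaching rate rises by r^b, and for this preparation at 2.5–10.5 mW, b exceeds 1 but is at most 2. Tripling thus gives 3–9 times faster fading, so we budget for nine. Assuming b = 3 would give 27 and wrongly dismiss the brighter setting.

Below about 7 mW, signal scales roughly as r^1.7. The time needed for a fixed photon count scales inversely, so:

Relative bleaching per photon = r^b / r^1.7.

For r = 3, this calculates to 0.5–1.4. At 10.5 mW, however, signal gains have tapered, mainly through reversible saturation, and the cost can be higher. The arithmetic cannot pick the winner, so we measure.

Fade three fresh fields at each power, with gain fixed and nothing clipped. Plot surviving signal fraction against cumulative background-subtracted counts, dividing each nucleus's counts by its brightness in an initial snapshot at one shared low power.

We map at 10.5 mW if its curve lies at least as high and the foci are undamaged, and at 3.5 mW otherwise.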